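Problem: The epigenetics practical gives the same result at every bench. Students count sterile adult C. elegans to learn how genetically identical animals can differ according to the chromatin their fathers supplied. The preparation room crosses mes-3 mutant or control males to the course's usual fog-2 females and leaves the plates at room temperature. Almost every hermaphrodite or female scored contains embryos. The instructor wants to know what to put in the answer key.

Remedy: Check mothers and temperatures before writing "zygotic rescue." Sperm lacking H3K27me3 reportedly cause sterility only with mes-3/+; fem-2(ts) mothers, and then most heterozygous offspring are affected too. Prepare mes-3(bn35)/hT2-GFP; fem-2(b245ts), warm L4s to 24 °C, and use their feminized GFP-positive daughters. Add homozygous or heterozygous males grown at 15 °C, and mate and rear at 15 °C. Have students compare matching offspring genotypes. Alternatives are poorly documented, so rehearse any substitution beside this cross. State the maternal genotype and temperatures in the key.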